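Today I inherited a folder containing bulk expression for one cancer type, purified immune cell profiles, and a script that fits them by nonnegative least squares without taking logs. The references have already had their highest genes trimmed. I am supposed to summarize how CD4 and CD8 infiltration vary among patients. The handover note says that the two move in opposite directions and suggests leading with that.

I need to know whether the patients or the loss function produced that pattern. With similar references, whatever signal one gains the other tends to lose. Squaring residuals lets a single huge gene settle that contest. The earlier trimming doesn't reassure me, as it never looked at expression in the tumors.

So I'll start with the Pearson correlation. At -0.3 or lower, I'll pull out the top remaining signature gene from each patient, form the union, and strike that set from both matrices entirely. Then I'll fit again, continuing the cycle until r is above -0.3. The summary will use those coefficients.

Adding the subsets together now would be easier, but could throw away a recoverable distinction. I'll reserve that for a correlation that won't budge or a signature stripped of its distinguishing markers.

My write-up needs the discarded genes, hopefully few, and r before and after. I mustn't present the last value as a discovery, since a rough stopping rule selected it. I'll ask for subset staining, which could support the refit or show that the opposition was real.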